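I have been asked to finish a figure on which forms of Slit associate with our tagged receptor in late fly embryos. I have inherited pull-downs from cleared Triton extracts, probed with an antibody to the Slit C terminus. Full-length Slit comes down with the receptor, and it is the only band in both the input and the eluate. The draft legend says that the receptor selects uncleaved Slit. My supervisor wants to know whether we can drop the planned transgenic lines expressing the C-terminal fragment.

The input lane decides this. A pull-down with no detectable fragment going in cannot tell me that the fragment fails to bind. Nor can I infer that these embryos barely cleave Slit, since extracting the intact protein does not guarantee extracting its pieces.

I will first reopen the uncropped scans at 80 and 40 kDa. Depending on the lab, this fragment is either plain at the larger size without collagenase or seldom seen until collagenase exposes the smaller one. The cause is unknown, so I must establish what happens in our hands. I will also probe for the roughly 150 kDa N-terminal fragment, which would show that cutting occurs. Any 80 kDa candidate should nearly vanish in amontillado protease mutants.

If both positions are empty, I need to search the material we discarded. I will dissociate about 75 embryos in 500 µL of M3 medium with around six loose Dounce strokes, without twisting, aiming to release full-length Slit but no tubulin. After five minutes at 4,000 × g, I will save the medium for blotting. The cells get a PBS wash, then 20 µL of PBS and 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. A twin tube gets no enzyme. After seven minutes at 4,000 × g, I will blot the supernatants and lysed pellets.

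A band unique to the digest would fit matrix retention, as long as collagenase does not make it from soluble full-length Slit. I will also try hot SDS on the Triton-insoluble material.

Only when an input visibly contains the fragment is the pull-down worth repeating. Even then, digestion might alter binding, so I will check whether full-length Slit still comes down and treat a negative cautiously. For now, I will remove the selectivity claim and advise keeping the transgenic lines in the plan.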